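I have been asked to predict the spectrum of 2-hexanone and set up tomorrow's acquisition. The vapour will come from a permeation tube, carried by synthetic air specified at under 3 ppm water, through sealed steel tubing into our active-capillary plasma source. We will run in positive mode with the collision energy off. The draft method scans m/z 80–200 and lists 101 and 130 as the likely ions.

That window could miss nearly everything. With so little water I am tempted by the NO⁺ adduct at 130, but proton transfer can still dominate, from m/z 29, probably N₂H⁺. Subtracting the proton affinity of N₂, 494 kJ/mol, from roughly 830 leaves about 335, enough to destroy most of 101. So I expect 45 and 55, much like a collision spectrum of MH⁺. I will scan from 10 and look for 29 in the blank. Since the mechanism is only inferred, I will also humidify, fragment 101 deliberately and compare.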